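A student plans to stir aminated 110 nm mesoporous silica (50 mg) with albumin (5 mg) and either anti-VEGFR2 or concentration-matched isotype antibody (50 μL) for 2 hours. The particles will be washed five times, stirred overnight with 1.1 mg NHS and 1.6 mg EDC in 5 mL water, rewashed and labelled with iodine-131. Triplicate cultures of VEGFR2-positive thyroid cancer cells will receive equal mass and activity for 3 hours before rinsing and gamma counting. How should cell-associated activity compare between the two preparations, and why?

Let's follow the antibody through the preparation. We wash five times before adding the coupling reagents, so could we lose it before it is fixed in place? Proteins adsorb to aminated silica through many contacts at once and generally come off slowly in mild washes. Albumin will compete for space, but 50 mg of these particles offers very roughly 2 square metres of outer surface, enough for several milligrams of protein. We would need to lose nearly all the antibody to abolish targeting, and partial retention is much likelier. EDC and NHS then link protein carboxyl groups to nearby amines. Some antibodies will be modified or face the wrong way, but a fraction should remain usable.

Next, could crosslinking deform or clump the particles, so that we measure settling instead of binding? The silica framework is rigid, and free protein that could bridge particles has largely been washed away. Some clumping is still plausible, but both preparations carry the same albumin and matched antibody and undergo the same chemistry. To create a false difference, swapping one minor IgG component for another would have to change aggregation substantially. That is unlikely, although shared settling and sticking could raise both backgrounds and narrow the ratio.

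Now we add the cells. Both preparations can adhere and be taken up nonspecifically, but only one can also bind VEGFR2. Three hours allows binding and some internalisation, and with mass and activity matched, counts should track the amount of material retained.

We therefore expect higher cell-associated activity with the anti-VEGFR2 particles, above an appreciable isotype background, because receptor binding improves retention and uptake. We can't predict the fold difference from the recipe, and the counts will include both surface-bound and internalised particles.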